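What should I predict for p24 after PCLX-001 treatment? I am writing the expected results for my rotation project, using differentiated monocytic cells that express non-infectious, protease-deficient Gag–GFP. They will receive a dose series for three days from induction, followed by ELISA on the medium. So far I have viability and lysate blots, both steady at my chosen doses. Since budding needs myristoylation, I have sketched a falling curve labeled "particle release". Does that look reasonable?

Draw two curves, with particle-associated Gag falling and "total supernatant p24" rising. The ELISA detects soluble Gag too, and Gag that cannot assemble apparently still gets out of cells. Near 1 µM, total p24 could be about three times vehicle with no detectable particles, so your planned assay could point the wrong way.

To get both curves, use doses that reduce clickable myristate analog incorporation while preserving viability. Clear the medium at 3,000 g for 10 minutes and set some aside for ELISA. Pellet the remainder through 20% sucrose at about 120,000 g for one hour at 4°C, then blot equal proportions of the pellets for Gag.

Divide total, pelleted and cellular Gag by their matched vehicle values. If the total rises, the pellet falls and cellular Gag holds, that points to blocked assembly with soluble release. Spiking treated medium with vehicle medium should bring back a missing band.

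The threefold figure rests on a single engineered line, and soluble release is inferred. You can check it by assaying the layer above the cushion.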